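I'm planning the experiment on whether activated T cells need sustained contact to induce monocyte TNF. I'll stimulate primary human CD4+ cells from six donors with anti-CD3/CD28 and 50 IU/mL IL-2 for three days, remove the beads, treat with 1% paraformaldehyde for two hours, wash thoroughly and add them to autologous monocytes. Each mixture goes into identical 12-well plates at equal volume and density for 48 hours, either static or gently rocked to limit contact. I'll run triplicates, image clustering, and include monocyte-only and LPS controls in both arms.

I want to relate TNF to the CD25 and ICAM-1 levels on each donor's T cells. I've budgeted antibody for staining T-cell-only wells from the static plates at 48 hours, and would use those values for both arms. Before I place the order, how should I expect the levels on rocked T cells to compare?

By the time your T cells reach either plate, they will have spent two hours in 1% paraformaldehyde. They will be dead, with their surface proteins cross-linked in place, so the CD25 and ICAM-1 they carry were set during the three days of activation, before the arms were separated.

With live cells, borrowing the static values would be a real concern. Rocking could alter clustering, local IL-2 and feedback from monocytes, and all of those can change these markers, though labs report mixed results on whether gentle agitation actually lowers them. But that takes a cell that can signal, make protein, internalize it or actively shed it. Yours can do none of those things, and even a large difference in TNF between the arms cannot induce more ICAM-1 on them.

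That leaves physical loss. Gentle rocking is very unlikely to strip cross-linked protein, and any slow deterioration over 48 hours should be similar in the same medium at the same temperature. Monocytes might engulf or digest some fixed cells, perhaps more in the static plates, but that would be a consequence of the contact you are manipulating. The donor characteristic you want is what the T cells brought into the culture, and the T-cell-only wells suit that purpose. They also keep monocyte ICAM-1, which could well differ between arms, out of your measurement.

Fixation does bear on the order in one way. It can mask epitopes, so an antibody that stains fresh cells well may stain these weakly. That would affect both arms equally, but a poor signal could blur the differences among your six donors, so choose clones that recognize their targets after paraformaldehyde treatment.

I would expect the levels on rocked and static T cells to be essentially the same, and I am quite sure of that. Place the order for the amount you budgeted, stain the static T-cell-only wells, and use each donor's values for both arms.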